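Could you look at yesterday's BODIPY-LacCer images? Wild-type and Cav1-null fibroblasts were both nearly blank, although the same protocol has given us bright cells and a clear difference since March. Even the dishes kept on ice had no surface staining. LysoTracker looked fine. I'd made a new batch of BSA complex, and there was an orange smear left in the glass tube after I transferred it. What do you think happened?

Most likely the lipid never got into the BSA, and that orange smear is your BODIPY-LacCer. Dishes on ice should show surface staining regardless of endocytosis, and the normal LysoTracker signal argues against trouble with the cells.

Remake the complex, making sure the film dissolves completely. Dry 50 nmol under nitrogen, then under vacuum for an hour, since residual chloroform interferes with complexing. Redissolve it in 20 to 50 µL of absolute ethanol, washing down the walls, and inject it into 1 mL of vortexing, room temperature buffer containing 3.4 mg of fatty acid free BSA. That gives a 50 µM, 1:1 stock to use at about 5 µM. Dialyze or spin as usual, checking that the color stays in solution. If the film resists ethanol, warm it to 37°C and bath sonicate briefly.

The quickest check is to dilute yesterday's complex in ethanol, spin out the protein and read absorbance near 505 nm. With an extinction coefficient of about 80,000 per molar per cm, 5 µM should read roughly 0.4. A much lower reading than expected confirms the loss. If you still have the tube, rinse it with ethanol, which should turn brightly fluorescent green.

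If the complex contains plenty of dye, check whether the BSA changed or whether serum or extra BSA got into the labeling medium, since excess protein holds the lipid away from cells. Also make sure the ice controls weren't back-exchanged. If your LysoTracker was red, put any green sample on the microscope to check that channel too.

Before repeating the comparison, label one wild-type dish on ice for 30 minutes, alongside an old batch if any remains. A bright cell outline means you're back in business. If it's still blank, start from a fresh vial of lipid and fresh BSA.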